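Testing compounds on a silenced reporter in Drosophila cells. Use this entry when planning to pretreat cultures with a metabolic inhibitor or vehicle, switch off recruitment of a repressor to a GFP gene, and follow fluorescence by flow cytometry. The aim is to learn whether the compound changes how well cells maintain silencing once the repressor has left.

In fission yeast, git3Δ and low glucose weaken TetR-Clr4-SET/tetO-gfp+ silencing before release, despite strengthening silencing at a native boundary. The effect is known only at that reporter, so check your fly cells.

1. Before release, run treated and vehicle cultures with identical settings and size gate, because poorly silenced cells can later mimic memory loss.
2. Overlay the GFP distributions, and repeat to confirm any shift.
3. If treated cells are reproducibly brighter, don't normalize, because rescaling cannot equalize chromatin. Report the starting defect and leave inheritance unresolved in this assay.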